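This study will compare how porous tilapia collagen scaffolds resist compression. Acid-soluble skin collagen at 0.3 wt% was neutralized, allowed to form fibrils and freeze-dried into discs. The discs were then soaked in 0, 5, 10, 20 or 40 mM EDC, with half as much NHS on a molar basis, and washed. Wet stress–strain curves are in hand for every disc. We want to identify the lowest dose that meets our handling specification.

We will analyze the doubling series as designed. An NHS:EDC ratio of 0.1 and a starting dose near 22 mM matter when crosslinks must turn dissolved, acidic collagen into a gel. Our discs were solid fibrillar networks before they met the reagents, so that gelation threshold does not apply and the conventional ratio is reasonable. We will fit each modulus over the same initial linear strain range, plot means and confidence intervals against dose, and select the lowest dose that meets the specification. The 5 and 10 mM groups remain eligible.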